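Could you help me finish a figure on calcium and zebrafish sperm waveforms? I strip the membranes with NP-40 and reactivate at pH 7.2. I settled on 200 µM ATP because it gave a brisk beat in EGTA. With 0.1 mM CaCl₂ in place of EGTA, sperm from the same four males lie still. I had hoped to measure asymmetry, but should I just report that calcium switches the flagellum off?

Lower your ATP before you write that. Extra ATP makes the moving cells faster while leaving more cells motionless, and calcium makes this loss much worse. At pCa 4, 200 µM can stop everything, so movement in EGTA does not validate your recipe.

Take freshly demembranated sperm, held on ice for under an hour, and try 50, 100, 150 and 200 µM ATP in both 0.1 mM CaCl₂ and 0.1 mM EGTA. Include 50 µM ADP everywhere to make frequencies more consistent. Count the proportion beating separately from their speed. The cutoff is not well established across buffers, so let your own counts decide.

Pick whichever concentration gives the most steady beaters in calcium, probably about 50 µM, and redo both halves of the figure with it.

Then film head-attached cells at about 100 frames per second, trace five or more frames across a cycle, and fit pooled tangent angle against arc length as θ(s) = κs + b. Plot |κ| as asymmetry beside the proportion beating. Expect a slower, more lopsided beat in calcium.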